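A nearly empty filter can be all you get from growing silica around an acidic protein to store it as powder. The standard Tris buffer suits basic proteins, probably because they attract silica better, yet glycine can rescue capture. A recipe built around one kind of molecule can make another seem unworkable.

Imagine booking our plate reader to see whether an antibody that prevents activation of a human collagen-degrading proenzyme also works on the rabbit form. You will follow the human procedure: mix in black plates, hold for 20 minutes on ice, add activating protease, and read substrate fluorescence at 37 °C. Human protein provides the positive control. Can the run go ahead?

This plan also hands a new protein another's recipe, so failure might reflect only the recipe. The rabbit form matches the acidic protein, and the cold hold matches Tris, although the chemistry is unrelated. If binding is slow, irreversible cleavage could come first and make the antibody seem inactive. That is known for one antibody against mouse BAK, so for your protein it is a possibility to test.

Before judging cross-reactivity, let the antibody bind at assay temperature. Prepare both species on ice and at 37 °C, trying 30 minutes, and add protease afterwards. Include warmed wells without protease, with and without antibody, since proenzymes may self-activate. If those stay quiet and the protein remains activatable, base your verdict on the warmed samples.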